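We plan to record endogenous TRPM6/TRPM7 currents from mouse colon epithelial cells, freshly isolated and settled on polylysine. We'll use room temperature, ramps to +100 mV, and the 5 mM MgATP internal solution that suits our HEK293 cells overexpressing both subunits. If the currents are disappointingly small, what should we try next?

Your solution earned its reputation in cells with an artificial surplus of protein, and a surplus can mask behaviour seen at normal levels. Hepatitis B core mutants that gather in nuclei, for example, look more ordinary when given too much viral polymerase, possibly because it draws them into cytoplasmic complexes.

Overexpressed TRPM6/TRPM7 reportedly resists MgATP, so you might mistake inhibited channels for scarce ones. For colon cells, that is only a suspicion.

In mouse trophoblast stem cells, however, native TRPM6 merely shifts the IC50 from 1.5 to 3.2 mM, for unresolved reasons, and 5 mM leaves about 30% of the current. Start from that curve. Alternate 0, 2 and 5 mM at matched free Mg2+, measuring the plateau at +80 mV. If the fractions differ from roughly 100%, 70% and 30%, fit your own curve.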